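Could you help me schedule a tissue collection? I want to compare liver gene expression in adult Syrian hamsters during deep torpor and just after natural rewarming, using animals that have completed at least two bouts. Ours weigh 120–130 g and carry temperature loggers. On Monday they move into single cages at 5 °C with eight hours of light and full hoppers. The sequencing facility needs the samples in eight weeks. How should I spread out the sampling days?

With full hoppers, you may have nothing torpid to sample, since onset takes about three months. Food shortage brings it forward. With ethical approval, feed normally through day 20, keeping weights at 115–135 g. Don't shorten this acclimation, which appears necessary for sustained cycling. Clear hoards, then give 10 g on day 21, 5 g on day 22 and 3 g daily thereafter, with water. Expect onset around day 31, and sample after two logged spontaneous arousals. Check breathing daily and set refeeding limits. If underfeeding would confound your liver comparison, keep feeding and postpone sequencing.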